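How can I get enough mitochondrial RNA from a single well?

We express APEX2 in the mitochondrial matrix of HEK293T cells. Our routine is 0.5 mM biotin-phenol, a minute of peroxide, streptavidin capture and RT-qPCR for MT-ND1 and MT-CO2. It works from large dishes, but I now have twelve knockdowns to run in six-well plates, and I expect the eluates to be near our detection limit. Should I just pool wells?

Best answer: Before pooling, switch to 5 mM biotin-aniline. Your 0.5 mM dose was inherited from protein labeling, and it limits how much RNA you recover. The choice of probe matters too. Biotin-phenol at 5 mM brings down substantially more RNA from outside the compartment, while biotin-aniline raises yield without evident loss of specificity.

Give the cells the probe in medium for 30 minutes at 37°C, then 1 mM hydrogen peroxide for 10 seconds. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extract immediately, treat with DNase and capture as usual. The probe alone barely affects viability, though the full reaction is toxic.

The size of the gain with ordinary APEX2 is uncertain, so first run spare wells at 0.5 and 5 mM biotin-aniline. Measure recovery relative to input for MT-ND1 and for a distant RNA, such as nuclear XIST. Adopt 5 mM if MT-ND1 recovery increases and the ratio of MT-ND1 to XIST recovery holds. Then decide whether you still need to pool.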